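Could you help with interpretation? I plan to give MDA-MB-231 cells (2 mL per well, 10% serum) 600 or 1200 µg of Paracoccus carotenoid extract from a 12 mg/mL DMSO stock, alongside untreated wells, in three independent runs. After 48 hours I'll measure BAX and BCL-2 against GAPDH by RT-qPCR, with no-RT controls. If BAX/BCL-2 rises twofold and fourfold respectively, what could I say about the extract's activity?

I'll start with what actually goes into each well. At 12 mg/mL, 600 µg of extract takes 50 µL of stock and 1200 µg takes 100 µL. In 2 mL, that gives about 300 and 600 µg/mL of extract, along with about 2.5% and 5% DMSO. The untreated wells receive no solvent.

Is that enough to move BAX/BCL-2 severalfold? I would normally want DMSO at or below roughly 0.1–0.5%. Over 48 hours, 2.5% is likely to slow growth and alter transcription, while 5% is likely to be substantially toxic to MDA-MB-231 cells, even with serum present. The solvent could plausibly produce the whole shift. It also doubles exactly when the extract doubles, so the dose response cannot separate them. The no-RT controls only check for DNA contamination, and GAPDH cancels out of the BAX/BCL-2 ratio, so neither helps here.

I also wonder how far the ratio reflects cell death. It can rise simply because BCL-2 transcript falls, without the cells committing to apoptosis. That limits the wording, although it matters much less than not knowing which ingredient caused the change.

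So I could say only that extract plus DMSO raised the BAX/BCL-2 mRNA ratio twofold and fourfold relative to untreated cells. I couldn't credit the extract, and I would expect the solvent to contribute substantially. At minimum I'd add matched 2.5% and 5% DMSO wells, but even those would test the extract in already injured cells. I'd prefer to hold DMSO at 0.5% or less in all treated and vehicle wells, which caps this stock at 60 µg/mL, or 120 µg per well. Higher doses would need a stronger stock, if solubility allows, or another vehicle. A rise over matched vehicle, backed by annexin V or caspase measurements, would then support pro-apoptotic activity.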